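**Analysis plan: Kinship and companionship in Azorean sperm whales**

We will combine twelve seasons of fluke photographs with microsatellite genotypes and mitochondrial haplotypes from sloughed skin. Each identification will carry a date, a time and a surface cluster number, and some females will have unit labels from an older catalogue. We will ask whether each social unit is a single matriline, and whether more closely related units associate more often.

Whales can be identified within two hours of each other in two different years and still be seen apart on most days. The standard rule for units counts only those meetings, and its links never lapse. In one declining Eastern Caribbean population, it is known to join merging units years early and to group matrilines often seen separately. How common this is has not been established, so we will check our own units.

1. We will apply the rule provisionally and preserve every older label.

2. For each unit and well-observed year, we will calculate half-weight indices, 2x/(a+b), where x counts days two whales shared a surface cluster, and a and b count the days each was identified. We will divide each network by eigenvector modularity. Modularity above about 0.3 will suggest subdivision, and assignments with absolute eigenvector values below 0.1 will be marked uncertain. This screen is workable, although screening every unit is not proven to improve the final list.

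3. We will take subsets from older labels or a different year, so that chance groupings cannot confirm themselves. Each year, we will compare same-day identification rates for pairs between and within subsets, excluding mother–calf pairs. Much lower rates between subsets will count as a gap. This cannot distinguish true separation from one widely spread, partly photographed unit. Where sightings are too sparse, cohesion will be reported as unknown.

4. Units without a gap will stand. Originally distinct units moving steadily towards near-constant company will keep both labels and receive a merger date. For a persistent or fluctuating gap, we will first try one unit with labelled subsets. With no established cutoff between these patterns, we will run kinship tests both pooled and split.

5. One closely related, merging pair can supply most of a weak trend between kinship and association. We will therefore repeat between-unit tests without any such pair, and claim a general preference for kin only if it remains supported.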